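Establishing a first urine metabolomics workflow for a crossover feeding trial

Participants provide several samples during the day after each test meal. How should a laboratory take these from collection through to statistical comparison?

Build the workflow around complete timed collections, so that you can compare the amount excreted after each meal within each person.

1. Randomize and balance meal order, with about a week of washout. Standardize the previous evening's meal, overnight fast and water intake, and specify the primary outcome beforehand.
2. Collect a fasting baseline, then all urine over 0 to 2, 2 to 4, 4 to 8 and 8 to 24 hours. Extend to 48 hours for gut microbial products. Record actual times, volumes and missed voids. Weighing containers is easier than measuring volume.
3. Keep urine at 4 °C during collection. Mix, centrifuge at about 2,000 g for 10 minutes, and freeze several 1 mL aliquots at -80 °C. Measure osmolality and creatinine, and make a pooled QC.
4. Choose NMR for robust quantification of abundant metabolites, typically using 540 µL urine and 60 µL concentrated phosphate buffer at pH 7.4 with D2O and TSP. LC-MS is better for trace food markers. For that, dilute to a common osmolality, add labeled standards and record dilution factors.
5. Keep each participant's samples in one batch, in random order, with blanks and a pooled QC every eight to ten samples. Pilot the whole process on two or three volunteers.
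6. Correct drift, and remove features dominated by blanks or with QC CVs above 20 to 30%. Check that peaks remain quantifiable in the most dilute samples. Retain compounds detected after only one meal, since these may be your best markers. Treat nondetects as censored, because filling with a constant before normalization can create false differences.
7. Multiply original concentration by volume to obtain excretion. If you have only spot samples, use probabilistic quotient or osmolality normalization. Creatinine is unreliable after cooked meat. If dilution differs by time or meal, first check that raw concentrations track osmolality within each meal and time point. Analyze any that clearly stay flat without normalizing, since division would make them appear to rise in dilute urine.
8. Fit mixed models to log values, with meal, time, their interaction, period and baseline, plus random effects for participant and visit within participant. Control the false discovery rate, report ratios with confidence intervals, and confirm key identities with authentic standards.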